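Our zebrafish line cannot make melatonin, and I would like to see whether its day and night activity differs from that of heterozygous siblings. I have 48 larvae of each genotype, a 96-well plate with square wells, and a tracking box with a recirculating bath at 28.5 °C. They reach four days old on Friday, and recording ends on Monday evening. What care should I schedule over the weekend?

Cover the wells with optical qPCR adhesive film on Friday evening, and do not lift it until the run is over. Schedule only checks of temperature and tracking from outside the box, with no food or fresh medium.

Give each larva its own well, filled about level with the top. Dry the plastic between wells, smooth the film on from one side, and press every rim. Then confirm on both lit and dark video that your thresholds detect real swimming.

Some wells will trap air, which can mislead the tracker. List them for exclusion, and add any that show bubbles or leaks on Monday. You will finish with fewer than 48 per genotype, so practice on a spare plate to judge whether you need more fish.

Coming in to top up open wells sounds kinder, but sealing causes no evident harm at these ages. By contrast, an open well that loses a fifth of its water becomes 25% saltier before you abruptly dilute it. Such swings are a plausible, unproven reason why refilled larvae reportedly lose vigor sooner. Confirm that your heterozygotes still show a strong daytime peak on Monday.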